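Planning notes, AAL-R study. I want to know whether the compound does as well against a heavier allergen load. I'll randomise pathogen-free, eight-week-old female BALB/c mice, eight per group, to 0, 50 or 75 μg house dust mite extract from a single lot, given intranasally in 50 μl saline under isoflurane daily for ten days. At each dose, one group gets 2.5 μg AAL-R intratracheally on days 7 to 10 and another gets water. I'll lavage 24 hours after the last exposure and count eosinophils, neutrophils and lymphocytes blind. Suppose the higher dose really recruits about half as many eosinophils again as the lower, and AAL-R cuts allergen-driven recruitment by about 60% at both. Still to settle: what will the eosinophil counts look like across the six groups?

Lavage from pathogen-free BALB/c mice normally contains mostly macrophages and almost no eosinophils. Could ten days of instillation under isoflurane recruit cells by itself? It might add a few neutrophils or macrophages, but saline gives no appreciable type 2 stimulus. The zero-dose groups also receive the same anaesthesia, volume and intratracheal dosing, so any handling effect is measured in the baseline and cannot be mistaken for an allergen response.

I can therefore set the allergen-driven count at 50 μg with water to 100 arbitrary units. The higher dose gives about 150, and AAL-R leaves 40% of each. Individual mice will scatter, so the two allergen doses may overlap with eight per group, while the drug effect should be clearer.

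Both saline groups should sit near zero. At 50 μg, I expect about 100 with water and 40 with AAL-R, and at 75 μg, about 150 and 60. The compound gives the same proportional protection against the heavier load, removing more eosinophils in absolute terms while leaving a higher residual count.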